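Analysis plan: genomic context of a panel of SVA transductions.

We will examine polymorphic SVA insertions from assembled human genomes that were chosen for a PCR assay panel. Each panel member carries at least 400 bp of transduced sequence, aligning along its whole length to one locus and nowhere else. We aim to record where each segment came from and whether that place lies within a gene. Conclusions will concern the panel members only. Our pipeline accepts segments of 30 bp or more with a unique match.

Every segment here is hundreds of bases long and has a single full-length match, so each passes both pipeline filters.

Those filters matter in an open survey of polymorphic human SVAs. There, 3′ transductions can be as short as 9 bp, and longer ones can hit several loci, so some real events are discarded. Recovering them means comparing short segments with candidate sources and their flanks, and sorting true origins from secondary copies. This panel has no short segments to recover and no competing hits to sort. We are also making no estimate of how common transduction is, so events outside the panel cannot affect the answer.

The analysis will therefore proceed as follows.

1. Extract each transduced segment and align it to the reference with the existing settings.
2. Record the coordinates, strand and percent identity of its match.
3. Intersect those coordinates with the gene annotation, classifying each origin as exonic, intronic or intergenic.

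We will retain the 30 bp minimum and the unique-match requirement, and report one origin per panel member.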